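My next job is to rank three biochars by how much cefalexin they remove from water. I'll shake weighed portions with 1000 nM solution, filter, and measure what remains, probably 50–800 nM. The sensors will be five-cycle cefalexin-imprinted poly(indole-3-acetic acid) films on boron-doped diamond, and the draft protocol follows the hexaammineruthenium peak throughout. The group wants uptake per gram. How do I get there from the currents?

I should measure the remaining cefalexin with ferricyanide, even though the polymer is acidic. Hexaammineruthenium, like ferrocenedimethanol, is blocked by the newly grown film but barely registers rebinding, if it does at all. Only ferricyanide stays clearly hindered after extraction. With the draft protocol, I could mistake an unchanged peak for clean water and give a poor biochar top marks.

First I'll make a separate film for every measurement, as re-extraction is unreliable. That takes five cycles between −1.6 and +1.6 V versus Ag/AgCl at 100 mV/s, in 20 mM phosphate at pH 7.2–7.4 containing 1 mM indole-3-acetic acid and 0.5 mM cefalexin. A matching set gets no cefalexin.

Next, each film spends 30 minutes in 2 mL of stirred 0.1 M NaOH. I'll take its starting peak, I₀, in 10 mM ferricyanide with 20 mM phosphate, using differential pulses of −100 mV and 50 ms, from +0.55 to −0.30 V at 20 mV/s. After 30 minutes in 2 mL of stirred standard or filtrate, I'll take the second peak, I. Everything stays at room temperature, with a 10 mL ultrapure water rinse between steps.

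Then I'll calculate S = (I₀ − I)/I₀ and fit S = a + b log₁₀ C to standards spanning 10–1000 nM. On diamond, the imprinted slope should be around three times the non-imprinted one. A falling peak alone doesn't establish specific binding, so I'll also run cefalexin-free filtrate from each biochar.

Finally, each residual concentration is C = 10^((S − a)/b). With C in nM, the batch volume V in litres and the biochar mass m in grams, uptake is q = (1000 − C)V/m in nmol per gram. I'll use equal doses and contact times, and rank the biochars by the q values obtained with ferricyanide.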